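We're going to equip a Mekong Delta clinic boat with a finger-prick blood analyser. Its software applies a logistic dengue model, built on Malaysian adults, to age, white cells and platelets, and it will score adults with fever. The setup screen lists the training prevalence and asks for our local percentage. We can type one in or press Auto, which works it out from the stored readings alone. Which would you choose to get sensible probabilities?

Type in a percentage from confirmed local diagnoses, ideally covering everyone you score, since that usually improves calibration. Readings alone are unreliable: expectation-maximisation tends to run high by roughly a fifth of the real figure, and even the less biased mean prediction may be far off on your boat.

Gather reference results for at least 100 consecutive patients. Multiply each patient's predicted odds by the local dengue odds divided by the training odds. Cross-validate, recalculating prevalence without the held-out patients, and leave the setting on only if it lowers deviance (−2 × log-likelihood).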